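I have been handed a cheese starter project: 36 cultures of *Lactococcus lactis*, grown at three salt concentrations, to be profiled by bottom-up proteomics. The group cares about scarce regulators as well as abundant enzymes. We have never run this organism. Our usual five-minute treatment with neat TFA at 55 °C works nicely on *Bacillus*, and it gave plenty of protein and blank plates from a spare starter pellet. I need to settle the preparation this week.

Nothing I have so far measures depth. *Staphylococcus aureus* can pass both of those checks after TFA and still give only around a third of the peptides available by bead-beating. Its wall may be responsible, but that is unproven, and I cannot predict *Lactococcus* from either it or *Bacillus*. I need identifications from this strain.

1. I will divide one culture into six pellets of about 2 OD units.
2. Three get 50 µL of TFA for 5 minutes at 55 °C, followed by 450 µL of 2 M Tris base.
3. Three get 500 µL of 2% SDS and 10 minutes at 95 °C. I will beat these with 0.1 mm silica at 6.5 m/s, three times for 45 seconds with 90-second breaks, and collect the supernatant after 5 minutes at 10,000 × g.
4. From each extract, I will bind 20 µg of protein to 150 µg of SP3 beads in 70% ethanol, washing three times with 80% ethanol and once with acetonitrile.
5. After reduction and alkylation, I will digest with 1:50 trypsin overnight at 37 °C.
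6. All six runs get the same peptide load and acquisition settings. Match-between-runs stays off, or the better samples could fill gaps in the poorer ones.
7. I will compare fully cleaved peptide counts, coefficients of variation and coverage, which is proteins with at least two peptides divided by protein-coding genes. Coverage of 35–55% is common, but the difference between preparations is what decides.

If depth is comparable, I will take TFA for its speed. Otherwise, all 36 get beaten. Hotter acid is no assured fix, since more than 2 minutes at 85 °C causes substantial hydrolysis. Any altered conditions would need an unspecific search showing that about 94% or more of peptides remain tryptic. I will verify inactivation separately for whichever route I adopt.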